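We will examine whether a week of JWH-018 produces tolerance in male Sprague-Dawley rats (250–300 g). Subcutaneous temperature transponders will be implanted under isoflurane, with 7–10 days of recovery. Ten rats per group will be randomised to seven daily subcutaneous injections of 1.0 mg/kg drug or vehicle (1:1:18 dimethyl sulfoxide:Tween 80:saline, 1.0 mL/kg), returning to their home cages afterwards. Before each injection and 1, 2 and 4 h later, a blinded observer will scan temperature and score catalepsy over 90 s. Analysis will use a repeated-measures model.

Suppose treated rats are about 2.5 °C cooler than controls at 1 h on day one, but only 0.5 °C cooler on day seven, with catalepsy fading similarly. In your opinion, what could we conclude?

I see an 80% loss of the hypothermic response, so I first ask whether the rats could simply be receiving less drug by day seven. JWH-018 is very lipophilic: saline encourages it to precipitate, and plastic tubes and syringes can adsorb it. But most of the dose would have to disappear. At 1 mg/mL, surface losses should be a small fraction, 5% Tween 80 with 5% DMSO helps keep it dispersed, and precipitation on that scale should be visible. With normally prepared, well-mixed doses, I find this unlikely.

Could the injections alter the tissue or the reading? DMSO and Tween can irritate skin, but about 0.3 mL of this dilute vehicle is unlikely to scar it enough to block absorption. Cool fluid near a transponder would warm within minutes, and controls receive it too. The sealed implant is no meaningful drug sink, and the isoflurane is long gone. Nor would a temperature artefact explain fading catalepsy.

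I also wonder about handling, which warms rats until they habituate and can change their behaviour in repeated catalepsy tests. Controls share that history, however, and the pre-injection scans would expose baseline drift. I would expect habituation to contribute roughly a few tenths of a degree, well short of 2 °C.

I would conclude that seven daily doses of 1.0 mg/kg produce substantial tolerance to JWH-018's hypothermic and cataleptic effects in these rats, assuming the treatment-by-day interaction supports it and the later readings show no delayed peak. CB1 desensitisation or downregulation is the likeliest mechanism, although this design does not separate it from faster clearance or learned compensation.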